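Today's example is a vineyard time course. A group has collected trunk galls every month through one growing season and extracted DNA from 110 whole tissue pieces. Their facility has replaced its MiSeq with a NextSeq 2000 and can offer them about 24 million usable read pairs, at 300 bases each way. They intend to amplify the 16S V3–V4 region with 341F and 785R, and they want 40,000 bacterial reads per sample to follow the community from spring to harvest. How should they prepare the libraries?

The new instrument will read whatever the PCR gives it, and those primers will give it mostly chloroplast, plus some mitochondria. We have to fix this in the tube.

First, align the primers to both of the vine's organelle small-subunit genes. Make the reverse primer end on a base that bacteria share and chloroplast lacks. That single 3′ mismatch hinders extension and can remove nearly all chloroplast reads without blockers.

Now for the part to underline. A proofreading polymerase trims off mismatched ends, so expect it to bring the chloroplast straight back. Order the primer with a phosphorothioate bond between its last two bases, which stops editing by Q5, KAPA HiFi and Phusion, or use non-proofreading Taq. Laboratories' results are mixed, and the editing evidence comes from other primers and templates, so you will test your own combination.

Second, check database coverage, permitting no mismatches in the final five bases. Expect to lose Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. If you need those groups, or your host offers no mismatch, choose another approach.

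Third, run a single PCR with adapter-bearing primers. Start with 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, then gel purify. Those are NEBNext conditions, so adjust them for your enzyme.

Fourth, sequence a few representative extracts with both the standard and modified primers. Count bacteria, chloroplast and mitochondria separately, verifying organelles against grapevine references. If chloroplast persists, revisit the mismatch, protection and polymerase.

Finally, and only after chloroplast has almost vanished, provisionally expect 30–90% bacterial reads. The rest will be mostly mitochondrial, and a blocker may help if they limit depth. Capacity is N = R × f / (D × s): usable pairs times the lowest pilot bacterial fraction, divided by target depth times a pooling margin. With f = 0.3 and s = 1.5, our group can fit 120 samples.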